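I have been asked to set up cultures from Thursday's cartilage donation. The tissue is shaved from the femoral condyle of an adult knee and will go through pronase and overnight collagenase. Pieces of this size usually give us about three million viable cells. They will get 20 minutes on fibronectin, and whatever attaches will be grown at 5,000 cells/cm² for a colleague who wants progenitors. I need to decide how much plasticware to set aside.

Most people would start from the familiar attachment rate of roughly 10%, and I should check whether anything here argues against it.

That figure can fail badly with fresh human nasal septal digests. About half of those cells can attach within 20 minutes, leaving anyone who planned for a tenth about fivefold short of flasks. My tissue comes from the femoral condyle, though. It is articular cartilage, the very tissue that the 10% figure describes, so I will plan as usual.

1. I will count viable cells after digestion and multiply by 0.10. Three million should give about 300,000 attached cells.
2. I will divide by the seeding density to get the area. At 5,000 cells/cm², I need 60 cm², which is a little less than one T75 flask. I will set aside one flask and a spare.
3. I will plate the digest on fibronectin, wait 20 minutes, remove the supernatant and wash gently, following our normal protocol.
4. I will count the pooled supernatant and washes and subtract that from the input. Cells lost in handling will look like attached cells in this sum, so I will also count some microscope fields.
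5. I will match the culture area to the measured yield and expand the cells.
6. I will give my colleague some cells early for low-density cloning and a test of sustained proliferation, since attachment alone does not prove that a cell is a progenitor.

Attachment results vary between laboratories, and digestion, coating and washing can all shift them. Thursday's count will tell me whether to adjust the estimate for our next knee. For now, two T75 flasks and the medium to fill them are enough to reserve.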